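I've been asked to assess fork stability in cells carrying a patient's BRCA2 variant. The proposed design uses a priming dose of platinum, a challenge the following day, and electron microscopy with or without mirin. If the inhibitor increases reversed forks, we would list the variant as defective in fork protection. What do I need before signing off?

Mirin can raise reversed-fork counts where DNA fibers show no degradation. It does so in platinum-primed BRCA1-null cells, and priming also abolishes tract shortening after BRCA2 depletion, so I should watch for the same mismatch with this variant.

Before booking extra microscopy, I'll run fibers with and without mirin, keeping both doses and their timing. I'll also score daughter-arm gaps outside the junction in our images. I'll sign off on degradation only if tracts shorten and mirin prevents it. Otherwise, my entry will read "mirin-sensitive reversal," with no protection defect assigned.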